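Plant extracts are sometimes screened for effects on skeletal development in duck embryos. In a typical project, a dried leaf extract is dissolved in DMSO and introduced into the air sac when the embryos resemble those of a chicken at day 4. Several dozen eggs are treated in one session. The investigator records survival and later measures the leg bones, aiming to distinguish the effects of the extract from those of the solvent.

Plan the session so that no dosed egg is left standing. Have molten paraffin and a horizontal rack within reach, randomise the eggs and alternate treatments. Disinfect and drill one blunt end, then deposit the dose without piercing the inner membrane. Seal the hole and turn the egg onto its side within seconds, before starting another. Keep it horizontal in the incubator.

Letting a trayful stand to absorb the extract seems efficient, but in early chicken embryos a few minutes upright has been linked to extra deaths. The probable cause is that the embryo floats up against the place where the solvent is most concentrated. Controls suffer too, and unequal delays can make a harmless extract appear toxic.

The evidence is informal and may not transfer to ducks, so compare solvent-injected and untreated eggs in a pilot. Excess deaths call for checking time upright and membrane injury, and then for a smaller volume. Before reporting an extract as inactive, assay a known constituent in embryonic tissue at each dose.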